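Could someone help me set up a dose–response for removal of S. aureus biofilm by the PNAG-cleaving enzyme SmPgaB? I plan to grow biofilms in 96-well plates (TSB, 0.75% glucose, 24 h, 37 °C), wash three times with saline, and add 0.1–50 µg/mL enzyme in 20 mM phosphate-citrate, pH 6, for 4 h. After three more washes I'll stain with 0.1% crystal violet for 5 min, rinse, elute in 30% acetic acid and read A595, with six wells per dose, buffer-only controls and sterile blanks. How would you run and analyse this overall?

Crystal violet binds cells and negatively charged matrix components, so it reports attached biomass rather than PNAG itself. In principle, the enzyme could alter dye binding without removing much material. To mimic substantial removal, however, it would have to abolish much of the staining of cells that remain attached. That is unlikely, because the cells carry most of the dye and PNAG cleavage leaves their binding sites intact. Cleavage loosens the biofilm, the washes remove it, and the signal falls. The stain therefore suits this question, although it says nothing about killing.

The size of the response will depend on the strain. Some S. aureus strains, particularly many MRSA isolates, build mainly protein and DNA matrices in glucose. This could limit maximal removal, but would be a real result for that strain. A known PNAG-dependent strain or a dispersin B control would help interpret a flat curve.

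The plan can be run as written. About eight to ten logarithmically spaced doses, such as twofold steps from 50 down to 0.1 µg/mL, will cover the range. Keep the enzyme storage buffer, treatment volume and temperature constant, wash gently and identically, and fill the outer wells with sterile liquid. The buffer-only wells account for detachment caused by four hours at pH 6 and by washing. Dilute any eluates that exceed the reader's linear range.

Subtract the sterile blank, then calculate percentage removal as 100 × (1 − treated/buffer-only), using blank-corrected values from the same plate. Average the six wells per dose and fit a four-parameter logistic curve against log concentration for each independently grown experiment. Report the EC50 and maximal removal with confidence intervals, leaving the plateau free because some biomass will probably remain. If no plateau is reached, report removal at 50 µg/mL instead of extrapolating. For a PNAG-dependent biofilm, A595 should fall with dose and level off.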